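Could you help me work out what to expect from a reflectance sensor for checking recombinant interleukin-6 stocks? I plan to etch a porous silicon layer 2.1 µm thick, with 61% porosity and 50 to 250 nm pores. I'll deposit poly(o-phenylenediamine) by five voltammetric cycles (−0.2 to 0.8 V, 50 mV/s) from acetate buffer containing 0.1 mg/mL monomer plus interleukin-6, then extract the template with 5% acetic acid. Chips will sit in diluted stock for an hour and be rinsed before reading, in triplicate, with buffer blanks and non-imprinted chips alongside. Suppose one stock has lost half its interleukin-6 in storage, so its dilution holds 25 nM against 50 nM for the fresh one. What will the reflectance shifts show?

Coating narrow pores raises the possibility of plugging, but poly(o-phenylenediamine) is insulating and limits its own growth, typically to roughly 10 nm or less. Even your 50 nm pores should retain an opening of about 30 nm, ample for a protein roughly 4 nm across.

Binding should therefore increase the effective optical thickness and shift the fringes to longer wavelengths, with the depleted stock giving the smaller shift. After blank subtraction, expect about half the fresh stock's response if both concentrations lie in the linear range, or more than half if the sites are approaching saturation. Non-imprinted chips should shift less, and a dilution series of fresh stock will convert shifts into concentrations.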